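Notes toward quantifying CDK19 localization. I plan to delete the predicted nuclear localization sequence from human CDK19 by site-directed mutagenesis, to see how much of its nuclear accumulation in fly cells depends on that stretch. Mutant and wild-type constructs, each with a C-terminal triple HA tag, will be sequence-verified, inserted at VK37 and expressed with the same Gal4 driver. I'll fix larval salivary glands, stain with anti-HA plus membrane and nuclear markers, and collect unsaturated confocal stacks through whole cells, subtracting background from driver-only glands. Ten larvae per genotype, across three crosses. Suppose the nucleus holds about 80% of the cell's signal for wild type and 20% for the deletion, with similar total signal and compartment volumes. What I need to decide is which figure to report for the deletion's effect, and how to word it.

I picture a CDK19 molecule made in the cytoplasm, with hours to enter the nucleus, bind partners and leave again before dissection. What I fix is therefore close to a steady-state distribution. Could it shift while the gland waits in buffer? A few minutes might move a little protein, but both genotypes get the same handling, and a 60-point gap is far beyond what I would expect with prompt fixation.

Could the deletion instead destabilize the protein or shrink the nucleus? Similar total signal and compartment volumes argue against both, and the shared insertion site and driver keep expression comparable. Whole-cell stacks let me account for the missing nuclear signal, which has turned up in the cytoplasm.

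I'll report the drop of 60 percentage points, with a confidence interval based on larvae: "Deleting the predicted nuclear localization sequence reduced the nuclear share of CDK19-3×HA signal in larval salivary gland cells from about 80% to 20%, a 75% relative reduction, with similar total signal." I can conclude that most of this construct's nuclear accumulation depends on that stretch, with the figure describing distribution rather than import rate.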